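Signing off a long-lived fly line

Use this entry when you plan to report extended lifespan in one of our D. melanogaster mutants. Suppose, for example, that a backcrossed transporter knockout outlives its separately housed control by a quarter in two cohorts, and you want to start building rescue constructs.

1. Check both stocks for Nora virus by RT-qPCR at four weeks old, because routine stocks often have low titres. Infection can shorten control survival and mimic mutant longevity, however often you backcross or repeat. Nora is the probable cause, but is unproven.
2. If either is positive, bleach embryos (3%, 3 minutes, two rinses) to restore lifespan. Treat both stocks to equalize handling. Try this also for unusually short-lived negative controls.
3. Repeat beside unbleached flies, retesting because infection can return.
4. Build constructs only if the cleaned knockout still lives longer.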